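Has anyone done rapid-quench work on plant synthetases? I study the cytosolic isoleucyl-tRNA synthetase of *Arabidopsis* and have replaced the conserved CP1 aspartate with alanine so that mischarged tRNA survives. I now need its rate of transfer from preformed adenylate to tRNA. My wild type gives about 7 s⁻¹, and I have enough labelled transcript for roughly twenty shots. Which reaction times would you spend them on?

Each shot records how much tRNA has received its amino acid before the quench, so the points trace one exponential whose timescale is set by the protein you loaded. Yours may be slower than its parent. Despite its distance from the synthetic site, this substitution can cut aminoacylation severalfold, and a wild-type schedule could end well short of the plateau.

Transfer is spared in the *E. coli* enzyme, but that does not reliably carry over. Slower transfer is itself established in only one orthologue, so for a plant enzyme allow anything from unchanged to fivefold slower, or 7 to 1.4 s⁻¹.

Spend your first shots on a blank, 300 ms and 4 s. Those times are about three and forty wild-type half-lives. Subtract the blank and divide the early product by the late product to get f. Expect about 0.88 for unchanged transfer and 0.34 for fivefold slowing. Calculate k = −ln(1 − f)/(0.3 s), then sample at 0.25, 0.5, 1, 2 and 4 times 0.693/k.

Fit y = y₀ + A(1 − exp(−kt)), confirm the plateau, and use the remaining shots to check that doubling the enzyme leaves k unchanged.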